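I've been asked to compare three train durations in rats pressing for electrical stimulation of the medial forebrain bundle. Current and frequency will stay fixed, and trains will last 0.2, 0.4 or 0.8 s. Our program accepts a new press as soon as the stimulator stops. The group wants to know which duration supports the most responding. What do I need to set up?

Brief rewards of different sizes can produce similar response rates when the next is available instantly. That happens in mice pressing for optogenetic stimulation of ventral tegmental dopamine neurons: 4, 8 and 16 pulses at 25 Hz look alike until a 1 s lockout lowers pressing for the shorter ones. So I couldn't read a tie from our program as equal reinforcement.

Electrodes in rats go beyond where that is known, and labs get differing results, so I need my own check. I'll stabilize pressing, then give every rat 0.2 and 0.8 s trains with lockouts of 0 and 1 s, counted from the end of stimulation and counterbalanced. My measure will be press rate outside stimulation, as reward counts are capped by the schedule. If the pause opens or enlarges a gap, our usual program hides differences.

Random ratios averaging 5–10 separate optical frequencies in rats, so I'll see whether they also separate my durations. I'll code both options, with 1 s as the starting lockout.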